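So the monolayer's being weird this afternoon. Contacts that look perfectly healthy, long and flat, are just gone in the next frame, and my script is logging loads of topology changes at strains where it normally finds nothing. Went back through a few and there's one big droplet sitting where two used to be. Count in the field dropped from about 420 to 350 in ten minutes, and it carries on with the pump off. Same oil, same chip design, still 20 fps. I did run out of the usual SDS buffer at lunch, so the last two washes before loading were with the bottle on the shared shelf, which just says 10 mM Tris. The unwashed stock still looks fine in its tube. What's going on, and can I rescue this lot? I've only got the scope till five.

Your droplets are coalescing, almost certainly because the two Tris washes removed the SDS that keeps the films between them stable. One big droplet replacing two, even with the pump off, fits that, as does the healthy stock. Merged droplets can't be recovered, so I'd reload from the stock, which should take under an hour.

Remake your usual buffer first. If you don't have the recipe, 10 mM SDS in that Tris is a reasonable stand-in: 29 mg per 10 mL, or about 0.29 mL of 10% SDS made up to 10 mL. Anyone who runs protein gels is likely to have that solution. Use your normal concentration if you know it, since going much higher adds depletion attraction and changes the contacts. Avoid potassium buffers, which precipitate SDS, and use fresh Tris if you doubt the shared bottle.

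Wash a fresh aliquot twice, keeping some stock back. Meanwhile, replace the liquid in the reservoir and flush the tubing and chip with at least ten volumes of the new buffer, so leftover Tris doesn't dilute it. If oil has smeared on the walls or droplets stick there, take a new chip. Load, then watch a packed field for five minutes with the pump off. If the count holds, start recording.

If they still merge, pack some on a slide. Stability there points to the chip or tubing, so swap those, while merging there too points to the buffer or washing. If time is tight, load unwashed stock, provided your measurement tolerates its continuous phase, and note the change. Adding SDS to the damaged batch should stop further merging, but it will stay polydisperse, so keep it for setting focus and flow.

Exclude everything recorded since those washes from the rearrangement analysis, because each merger also shifts its neighbours. Later, have the script flag any new droplet whose size matches two vanished ones combined.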